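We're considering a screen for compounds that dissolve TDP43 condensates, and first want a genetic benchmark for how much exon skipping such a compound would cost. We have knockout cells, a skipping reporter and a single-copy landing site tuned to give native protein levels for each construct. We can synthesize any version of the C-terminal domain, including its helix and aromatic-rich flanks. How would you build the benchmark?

Most people would first ask about overexpression forcing droplets to form, but your native protein levels deal with that.

The harder issue is that a genetic change must stand in for the loss of exactly one property. Cellular functions share components, so disabling one can quietly disable others and inflate its apparent value. In dendritic cells, knocking down Sec22b to interrupt delivery from the endoplasmic reticulum can also deplete endosomes that aid antigen presentation, while routine markers look fine. The delivery route may then be credited with too much.

Your equivalent would be replacing all the aromatics and taking comfort from an untouched helix. That benchmark would overstate the splicing cost of dissolving condensates, and you might abandon a worthwhile screen.

The helix is not the only part that splicing needs. Two tryptophans in its disordered flank support skipping, although condensation carries on without them. Keep those, the tyrosine and the helix, and change just the phenylalanines in the C-terminal disordered segments to serine. That smaller substitution blocks condensation and costs little skipping. Run it beside wild type, a domain deletion and a separate tryptophan mutant to calibrate partial defects. Confirm that it stays diffuse in your nuclei, and check several endogenous exons before fixing the benchmark.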